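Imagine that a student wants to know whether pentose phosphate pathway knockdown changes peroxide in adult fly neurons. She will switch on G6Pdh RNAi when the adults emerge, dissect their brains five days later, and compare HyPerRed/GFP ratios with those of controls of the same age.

Question 1. When can this type of comparison mislead?

After weeks of knockdown, the sensor may go dark in older neurons while controls fade less, according to anecdotal evidence. That could falsely suggest lower peroxide.

Question 2. Which detail settles whether that concern applies here?

Her knockdown lasts five days, and HyPerRed remains measurable in adult brains at that point.

Question 3. How should she proceed?

She should image both groups with identical settings, subtract background, calculate each brain's ratio, and make the age-matched comparison she planned.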